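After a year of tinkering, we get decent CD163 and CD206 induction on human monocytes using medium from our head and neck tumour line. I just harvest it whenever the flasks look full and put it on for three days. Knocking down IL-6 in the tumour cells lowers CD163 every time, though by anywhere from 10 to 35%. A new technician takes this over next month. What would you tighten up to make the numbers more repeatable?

I'd standardise the harvest first, because "looks full" lets cell number, conditioning time and nutrient depletion all vary, and each can affect CD163. An effect in the same direction every time is a good result, so pin down what you already do without redesigning it.

Seed a counted number of cells that reaches about 70% confluence at a fixed time, wash, add a fixed volume (say 10 mL per T75), and collect 48 hours later. Stay within about ten passages and, if the knockdown is transient, keep the interval from transfection constant. Count the cells at harvest, since losing IL-6 may slow growth. Make large, paired batches of control and knockdown medium, spin and filter them, measure IL-6 by ELISA, and store single-use aliquots at minus 80. Compare the first batch with your current method before switching.

Monocyte donors are probably the other big source of spread. Fix the isolation method, density (around 0.5 to 1 million per mL) and serum lot, and always compare within a donor. Freeze plenty of vials from one good responder as a reference for every run. Testing two medium batches on three donors in one experiment will show which contributes more. If it's the donors, accept that as biology and plan on about six, analysed as pairs.

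I'd also titrate the medium once, at 10, 25, 50 and 75% alongside your usual strength. Residual IL-6 may be nearly saturating in stronger batches, so choose a dilution that keeps good induction with the clearest gap. If you read by flow, fix the detachment method, use Fc block and a viability dye, and report median fluorescence. Include plain medium and 20 ng/mL IL-10 as negative and positive controls for CD163.

For the handover, have the technician watch you and write the protocol, which catches the habits you no longer notice. Then run the same donor and medium side by side, and agree pass criteria for knockdown, viability and induction.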